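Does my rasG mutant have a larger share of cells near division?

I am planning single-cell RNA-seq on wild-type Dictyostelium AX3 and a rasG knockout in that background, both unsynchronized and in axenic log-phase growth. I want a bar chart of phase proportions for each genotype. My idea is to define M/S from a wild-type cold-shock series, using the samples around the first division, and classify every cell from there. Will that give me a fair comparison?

Your chart could report a difference in growth-gene expression as a difference in mitotic cells. Most ribosomal protein genes peak near that first division, at about 3 h, and AX3 growth markers match that time. Cytokinesis markers are enriched for genes peaking at 5–7 h, before the second division.

Label the wild type first, starting with 5–7 h for late G2/M/S and 3 h for growth. Trace cluster markers, mitotic genes and ribosomal genes through the whole series against division counts. Run hypergeometric tests against peak-hour bins, and check that the two matching clusters have division and translation annotations, respectively.

If the traces back the later window, try scoring cells with genes significantly higher at 5–7 h than at 3 h, leaving out 0–2 h. That score is unproven and may miss real M/S genes that peak early. The mutant also need not follow the wild-type pattern.

Check both genotypes against cells staged by PCNA reporter and time since division, and draw your chart once those assignments hold up.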